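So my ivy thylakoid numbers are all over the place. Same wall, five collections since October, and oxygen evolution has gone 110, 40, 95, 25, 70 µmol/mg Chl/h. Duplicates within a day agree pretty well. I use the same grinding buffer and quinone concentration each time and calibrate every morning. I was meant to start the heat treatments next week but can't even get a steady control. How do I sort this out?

Most likely the ivy itself is changing. Outdoor leaves downregulate PSII after cold, bright weather and recover in mild spells, which could explain that range. Check your five dates against the preceding few days' minimum temperatures and sunshine.

Next comes prep variation, which duplicates from one prep won't reveal. Ivy contains membrane-damaging saponins and phenolics, so grind briefly and ice-cold with about 1% PVP and 0.2% BSA, spin promptly and wash twice. Ageing quinone is the third candidate, so make it fresh and keep it dark.

To separate these, collect matched leaves, measure Fv/Fm after 30 minutes in darkness and make two independent preps. Values well below 0.8 point to the leaves, while disagreeing preps point to extraction. Keep more shoots in water at 20 °C in dim light for three days and repeat. If rates rise, you have both the explanation and a way to steady your material.

For the heat work, take one large collection at the same hour from one patch and let it recover indoors. If you're heating thylakoids, make one pooled prep and snap-freeze single-use aliquots for storage at −80 °C. If you're heating leaves, randomise them among treatments. Either way, express results against a same-day unheated control, and repeat with independent batches. You can probably still start next week, with potted ivy in a growth cabinet as the fallback.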